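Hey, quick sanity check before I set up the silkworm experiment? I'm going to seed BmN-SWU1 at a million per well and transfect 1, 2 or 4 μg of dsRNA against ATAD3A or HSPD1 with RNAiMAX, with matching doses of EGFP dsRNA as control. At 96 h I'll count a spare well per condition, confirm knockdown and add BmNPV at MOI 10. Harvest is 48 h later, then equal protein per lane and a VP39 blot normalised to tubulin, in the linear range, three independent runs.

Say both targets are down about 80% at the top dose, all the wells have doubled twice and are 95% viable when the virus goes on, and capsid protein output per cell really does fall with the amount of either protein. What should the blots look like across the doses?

My first thought is whether the knockdown lasts long enough, since harvest comes six days after transfection. Two doublings dilute the dsRNA about fourfold, but the 80% reduction is measured after that. At MOI 10, nearly every cell should be infected in the first round, and infection arrests division and progressively shuts down host expression. VP39 starts accumulating within roughly the first day, so the targets have little opportunity to recover beforehand.

Could the doses all saturate? For a roughly 500 bp dsRNA, 1 μg is about 3 pmol, or two million molecules per seeded cell. That sounds ample, but only a small fraction reaches the cytoplasm, and delivery varies between cells. With 20% of the target still present at the top dose, I have no particular reason to think a quarter of that dose does equally well. I'd expect diminishing returns, and your knockdown measurements will show how large the steps are.

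Then I wonder about crowding. Four million cells, assuming a six-well plate, is roughly 400,000 per square centimetre, dense enough to reduce baculovirus output. But every condition has the same density and viability, so this should lower the lanes together, and an abundant capsid protein should remain easy to detect. Counting at infection also keeps the MOI right, at about 40 million infectious units per well. Equal protein loading and tubulin normalisation then give a reasonable measure of VP39 per cell.

I'd therefore expect the VP39 band, near 39 kDa, to get progressively fainter from 1 to 2 to 4 μg for both ATAD3A and HSPD1 dsRNA, relative to the matching EGFP lanes. Those controls should stay roughly level, and tubulin should be even. The decline should track the knockdown achieved, so it needn't halve with each doubling or reach 80%, and a residual band at 4 μg is likely. I'd go ahead as planned.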